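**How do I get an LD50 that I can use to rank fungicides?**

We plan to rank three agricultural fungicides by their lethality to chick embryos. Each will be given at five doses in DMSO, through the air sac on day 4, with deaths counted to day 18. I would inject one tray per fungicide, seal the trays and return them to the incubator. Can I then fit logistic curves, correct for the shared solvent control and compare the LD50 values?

**Best answer**

Those LD50 values could be wrong, and so could the ranking, because the curves would include deaths from handling. It is a familiar finding at the bench that early chick embryos die more often if the egg stands upright after DMSO is put into the air sac, even for a few minutes. On your trays, the waiting time would depend on injection order and therefore probably on dose. A shared control cannot correct for a loss that differs between groups.

Collect the data as follows.

1. Incubate the eggs on their sides, with turning. Candle them and randomly assign healthy embryos to the doses, a DMSO control and an uninjected group.
2. Prepare all solutions so that every injection is 20 µl. Set out melted paraffin wax and a horizontal rack, and intersperse the treatments in the dosing order.
3. Hold one egg blunt end up, pierce the shell over the air sac and deliver the dose onto the inner shell membrane.
4. **Seal that egg and lay it flat immediately, before touching the next.** This is the step that protects your ranking.
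5. Continue horizontal incubation with turning, and candle to day 18 without knowing the treatments.
6. Inspect the controls. This routine normally leaves about nine in ten healthy embryos alive, although its advantage over waiting has not been measured side by side. If DMSO controls do badly, review volume and technique. If uninjected embryos also die, review incubation. Fix the problem and repeat before fitting.
7. Fit mortality against log dose using p = c + (1 − c)F, where c is vehicle mortality and F is the logistic curve. The LD50 is the dose at which F equals 0.5.

Once the controls are sound, compare the three LD50 values with their confidence intervals, and rank the fungicides wherever the differences are clear.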